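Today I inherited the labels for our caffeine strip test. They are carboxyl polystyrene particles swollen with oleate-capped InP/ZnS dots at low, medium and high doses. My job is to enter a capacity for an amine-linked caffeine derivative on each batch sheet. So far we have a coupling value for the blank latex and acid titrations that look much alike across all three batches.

Neither record tells me what these labels can bind. Oleate-capped dots tend to end up on the particle surface, probably sitting on the carboxyls I need. Protons apparently count their ligands too, so similar titrations could conceal losing two-thirds of the usable sites. I cannot assume that figure transfers to InP or holds across doses. Each batch needs its own assay beside the blank latex.

Toluidine blue offers a quick ranking, and releasing it lets me avoid the particles' own absorbance. I'll incubate replicates in 3 mM dye at pH 8 for 20 minutes, wash until clear, and desorb in 1% SDS for 30 minutes. Then I'll read the supernatant at 632 nm and wash, dry and weigh the pellet.

Assuming one dye per carboxyl, nmol/mg is 20 × corrected absorbance × extract mL ÷ recovered mg in a 1 cm cell. This bulky dye tends to read low. For the final sheets, I'll couple N-APPA with EDC/sulfo-NHS, cleave with TCEP and quantify the released thiopyridone at 343 nm, since that shares our attachment chemistry.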